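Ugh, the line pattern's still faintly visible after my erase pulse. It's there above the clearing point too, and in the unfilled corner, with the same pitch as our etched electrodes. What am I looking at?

You're almost certainly seeing the etched ITO itself. Coated and bare glass reflect and transmit light slightly differently, so the electrodes show faintly. A liquid crystal texture wouldn't appear in the unfilled corner, and the matching pitch points the same way, so a stronger erase pulse won't change it.

Judge erasure between crossed polarizers, where the ITO contrast should be weak. If the lines interfere with image analysis, take a brightfield reference above the clearing point and divide your brightfield images by it, keeping the position, focus and illumination the same. Any lines that vanish on clearing are the ones that belong to the liquid crystal.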